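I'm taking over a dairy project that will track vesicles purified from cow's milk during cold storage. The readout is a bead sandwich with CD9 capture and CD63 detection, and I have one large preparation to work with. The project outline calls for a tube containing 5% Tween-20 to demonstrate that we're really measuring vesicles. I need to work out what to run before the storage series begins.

The outline assumes that Tween-20 will wipe out true signal. Yet my beads will report anything with accessible CD9 and CD63 on it, including a scrap of membrane. In a purified plasma standard measured by CD81 and CD63, Tween-20 can even drive the reading up, while prolonged sonication can bring it down to about background. That evidence is slim and involves neither milk nor my antibody pair, so I can't predict either response. Still, I risk writing off a good assay, and a few wells will tell me how my material behaves.

I'll take six equal portions. One stays as it is, three get Tween-20 to 1%, 5% and 15%, and two go into the sonicator with cooling, for 5 and 20 minutes. Our machine may need different times. All six will end up at the same vesicle dilution and run in replicate.

Each Tween level needs its own blank and calibrators made up at that level. Otherwise I couldn't separate a change in the vesicles from a change in the assay buffer.

After subtracting those blanks, I'll look for portions with almost nothing left. For each, I'll run CD9 alone and CD63 alone. This is the check I mustn't skip, because a treatment that wrecks an epitope would look just like a successful control.

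If 5% Tween-20 clears the paired signal and both proteins are still detectable, the outline can stand. If the signal stays or grows, that tube is useless as a control, and I'll judge the sonicated portions by the same rule. If nothing qualifies, I'll start by varying the sonication or trying a harsher detergent, then repeat the checks.

The storage series compares relative amounts of one preparation, so I'll run those samples untreated, and start once I have a control that passes.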